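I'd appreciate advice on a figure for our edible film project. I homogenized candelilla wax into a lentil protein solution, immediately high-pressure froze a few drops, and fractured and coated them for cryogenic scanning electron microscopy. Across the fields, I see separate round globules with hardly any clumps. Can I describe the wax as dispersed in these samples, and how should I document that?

Coated fractures reveal shape much better than composition. In slowly dried films, that can conceal wax that has migrated to the top and bottom, making stained sections and surface checks necessary. Your drops were frozen straight after homogenization, so there was no drying period in which those layers could develop. Go ahead with the ordinary reading. Photograph randomly chosen fields from each drop, count single and clustered globules, and show a representative image with a scale bar. Caption it as wax dispersed in the freshly prepared emulsion.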